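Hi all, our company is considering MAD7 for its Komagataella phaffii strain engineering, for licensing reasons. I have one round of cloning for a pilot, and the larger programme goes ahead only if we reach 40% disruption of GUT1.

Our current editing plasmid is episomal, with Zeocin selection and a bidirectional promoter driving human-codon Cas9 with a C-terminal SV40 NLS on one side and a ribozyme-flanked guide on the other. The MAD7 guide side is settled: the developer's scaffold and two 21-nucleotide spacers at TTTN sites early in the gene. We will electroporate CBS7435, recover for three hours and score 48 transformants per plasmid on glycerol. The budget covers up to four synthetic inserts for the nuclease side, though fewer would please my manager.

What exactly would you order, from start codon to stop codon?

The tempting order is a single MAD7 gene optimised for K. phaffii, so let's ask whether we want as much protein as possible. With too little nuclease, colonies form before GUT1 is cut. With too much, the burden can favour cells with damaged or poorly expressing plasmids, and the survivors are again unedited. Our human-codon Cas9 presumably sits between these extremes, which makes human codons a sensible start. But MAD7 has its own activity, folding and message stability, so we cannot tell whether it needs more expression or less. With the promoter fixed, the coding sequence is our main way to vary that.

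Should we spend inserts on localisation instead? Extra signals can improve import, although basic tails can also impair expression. The dose that cuts DNA is the dose inside the nucleus, so coding sequence and signal cannot be chosen independently. Recoding might achieve little if import is limiting, and better import might hurt if there is already too much enzyme. We therefore need a pair that differs only in its signal, and swapping one avoids piling up basic tails.

No amount of thought about sequences would tell us which swap to make. Experimental results with MAD7 in this host indicate that the signal from its own Set7 protein commonly gives disruption above our threshold with human codons, where SV40 gives very little. With host codons, Set7 constructs can fail outright and yield few transformants. Toxicity is suspected there but unproven, and these findings cover few conditions. Even human-codon versions differ enough that one alone is a gamble.

We should buy four inserts. Three will be distinct human codings of ATG, the rest of full-length MAD7 without its stop, one K. phaffii Set7 NLS, and TAA. The last will match one of them but end in PKKKRKV and TAA, giving us the direct comparison. We test all with both spacers, record transformant yield as a possible sign of burden, and look for at least 20 disruptants in 48.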